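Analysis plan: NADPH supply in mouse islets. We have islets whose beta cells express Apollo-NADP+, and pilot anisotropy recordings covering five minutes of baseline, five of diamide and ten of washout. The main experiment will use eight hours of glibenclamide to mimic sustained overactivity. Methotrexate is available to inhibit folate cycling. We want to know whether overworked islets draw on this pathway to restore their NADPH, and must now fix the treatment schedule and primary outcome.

Anisotropy tracks free NADP+, so it reflects synthesis as well as reduction. Prolonged methotrexate may inhibit NAD kinase, preventing the extra NADP+ that would reveal folate dependence from forming. We will therefore keep all eight hours of stress and add methotrexate or vehicle only for the last hour. Our primary outcome is the plateau shift, anisotropy at 20 minutes minus that at 5 minutes. We expect a more negative shift with methotrexate despite similar half-times. Because the mechanism is inferred and islet timing needs confirming, we will include eight-hour co-treatment and measure NADP pools.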